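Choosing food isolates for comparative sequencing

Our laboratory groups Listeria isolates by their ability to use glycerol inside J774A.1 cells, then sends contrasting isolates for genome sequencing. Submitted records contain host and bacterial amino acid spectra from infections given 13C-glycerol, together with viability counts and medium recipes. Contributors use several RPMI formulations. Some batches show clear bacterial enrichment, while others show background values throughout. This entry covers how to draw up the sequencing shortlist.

1. Read the medium recipe and host result before classifying any isolate. Glucose at just 2.5 mM can eliminate glycerol labelling from both fractions in a thriving culture. Sorting on bacterial values alone could send us looking for genes to explain a difference between media.

2. Mark runs with two blank fractions as uninformative, and repeat them beside the wild type. Successful labelling from glucose is no substitute, because it does not test glycerol delivery.

3. Expand the macrophages with glucose, since they tolerate its prolonged absence poorly.

4. Wash at infection and change to glucose-free RPMI supplemented with 20 mM [U-13C3]glycerol and 2 mM glutamine. This step matters most, so check that all subsequent media also lack glucose. Dialysed serum may reduce carryover, though its benefit has not been tested.

5. End the incubation after about six hours to limit host damage. Compare viability and bacterial counts with a glucose-fed infection so that poor growth is not mistaken for a metabolic trait. Give that control tracer too, because the glucose effect has little supporting evidence and deserves a local check.

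6. Run host and bacterial protein hydrolysates separately on the GC-MS, since the host fraction reports on delivery. Remove the natural-abundance contribution and compute percentage 13C excess as 100 × Σ(i × fᵢ)/n. Here fᵢ is the proportion of an n-carbon amino acid bearing i labelled carbons.

7. List an isolate as a likely user when its enrichment clearly exceeds the host's. Expect roughly a tenth of wild-type alanine carbon to be labelled, against a percent or two in the host. Check triply labelled aspartate, which Listeria makes itself.

8. Shortlist an unlabelled isolate as a contrast only when its host fraction and the wild-type control are labelled. Record that the grouping applies during glucose withdrawal, which may increase reliance on glycerol.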